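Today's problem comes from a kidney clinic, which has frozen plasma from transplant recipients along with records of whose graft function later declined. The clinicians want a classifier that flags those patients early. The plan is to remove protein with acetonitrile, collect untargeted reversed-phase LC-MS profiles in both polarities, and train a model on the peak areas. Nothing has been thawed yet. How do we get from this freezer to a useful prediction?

Most people would add acetonitrile straight away, but that can hand the model weak, noisy peaks, possibly because protein-bound metabolites leave with the pellet. So bring the plasma to 1% formic acid first. Vortex 90 µL with 10 µL of 10% acid, rest it briefly on ice, then precipitate with 400 µL of cold acetonitrile. Expect more signal in both polarities and better repeatability mainly in positive mode. Less acid falls short, and acidifying the extract afterward recovers nothing. The evidence is limited, so try both preparations on pooled replicates, then use one for every patient.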